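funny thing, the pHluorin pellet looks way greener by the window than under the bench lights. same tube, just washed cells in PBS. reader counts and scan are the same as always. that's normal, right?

Yes, that's normal. Daylight contains much more of the violet and near-UV light that excites pHluorin around 395 nm than most indoor lighting does, so the pellet fluoresces more by the window. With your counts and scan unchanged, carry on as usual. Just don't leave the tube in direct sun, which can warm and bleach the cells.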